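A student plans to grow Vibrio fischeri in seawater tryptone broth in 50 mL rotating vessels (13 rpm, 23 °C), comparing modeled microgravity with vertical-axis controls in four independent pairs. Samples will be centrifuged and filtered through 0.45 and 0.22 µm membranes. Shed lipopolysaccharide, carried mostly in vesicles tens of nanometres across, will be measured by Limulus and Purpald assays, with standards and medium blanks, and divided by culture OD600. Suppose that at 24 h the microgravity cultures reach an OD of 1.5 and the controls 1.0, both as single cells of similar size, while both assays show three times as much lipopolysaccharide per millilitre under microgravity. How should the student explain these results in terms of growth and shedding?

Dividing by OD600 is valid only if turbidity represents cells equally well in both conditions. Similar cell size and the absence of clumps remove the usual difficulties, but the extra vesicles could also scatter light. To explain the OD difference, they would have to contribute 0.5 units. For particles much smaller than the wavelength, scattering per unit mass falls roughly with particle volume, so a 50 nm vesicle scatters on the order of a hundred times less per unit mass than a bacterium. Vesicles also normally make up a small fraction of culture biomass, so their contribution should be well below a percent or so. Any inflation would in any case make the normalized shedding increase look smaller.

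A second possibility is that the extra lipopolysaccharide comes from lysis. The filters remove intact cells but pass small membrane fragments, and neither assay distinguishes these from vesicles. However, higher density and normal cell size give no sign of increased death. Agreement between the Limulus activity assay and the chemical Purpald assay, with medium blanks subtracted, also supports a real difference in amount.

The arithmetic can therefore be taken at face value. Three times as much lipopolysaccharide per millilitre, divided by 1.5 times the OD, gives twice as much per unit of biomass, and approximately twice as much per cell. Growth alone would have predicted only a 1.5-fold increase.

The student should report that modeled microgravity produced about 50% more cells by 24 h and about twice as much shed lipopolysaccharide per cell, which together account for the threefold rise. This is consistent with increased vesicle release. The figure describes accumulation over 24 h, so a shedding rate would require a time course, and distinguishing more vesicles from larger ones would require particle counting and sizing.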